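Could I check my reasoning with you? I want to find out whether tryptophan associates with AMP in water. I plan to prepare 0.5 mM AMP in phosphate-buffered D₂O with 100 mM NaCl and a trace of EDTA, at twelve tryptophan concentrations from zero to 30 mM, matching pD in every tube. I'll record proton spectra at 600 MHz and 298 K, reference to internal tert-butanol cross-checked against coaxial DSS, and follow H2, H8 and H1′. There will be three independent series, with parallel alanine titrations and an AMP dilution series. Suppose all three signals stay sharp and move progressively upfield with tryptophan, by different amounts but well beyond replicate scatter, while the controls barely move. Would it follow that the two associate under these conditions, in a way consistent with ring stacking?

Chemical shift titrations are easiest to interpret when the added compound changes little except the amount of complex. A weak interaction needs a large excess of titrant, so the question is what else 30 mM tryptophan could do to your spectra.

AMP has a phosphate that titrates near neutrality, and H8 in particular responds to its protonation. Matching pD in every tube addresses this, while the salt buffers ionic effects and alanine tests the consequences of adding an amino acid zwitterion. Trace metals can also perturb nucleotide signals, but EDTA and the sharp lines make that explanation unlikely. AMP stacks with itself too, although only slightly at 0.5 mM, and a flat dilution series would show that changes in self-association cannot account for your shifts.

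The reference deserves attention because it must be indifferent to the titrant, and DSS can associate with aromatic solutes. Yours is isolated in the coaxial insert, where it provides a check on tert-butanol. Moreover, a drifting reference or a change in bulk susceptibility would displace all three signals equally, whereas yours move by different amounts. Tryptophan is below its solubility limit of roughly 55 mM, and its aromatic signals should lie clear of the protons you are following.

That leaves a local change in the environment of AMP. Progressive upfield movement with sharp lines is what you would expect from rapid exchange with a complex that places these protons over the face of an indole ring. The curves may not saturate, and tryptophan may self-associate slightly, but those issues would limit an estimate of affinity or stoichiometry, neither of which you are claiming. Nor does your wording commit you to a unique geometry.

I would go ahead as planned. With those results, the risk of an artefact would be low, and I would be confident in saying that tryptophan and AMP associate under these conditions in a manner consistent with ring stacking.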